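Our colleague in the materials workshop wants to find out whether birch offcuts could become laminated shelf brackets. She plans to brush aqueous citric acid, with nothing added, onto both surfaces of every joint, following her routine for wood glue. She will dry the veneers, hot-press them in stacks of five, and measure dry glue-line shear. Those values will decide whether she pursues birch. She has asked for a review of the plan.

The plan needs a second coating arrangement before it can support a verdict on birch. In poplar hot-pressed with citric acid alone, a treated face bonds well to an untreated one, but two equally treated faces delaminate severely. That failure has been noted only briefly, and whether birch shares it is not established. If it does, her routine could make her reject a usable wood.

She should make one set with a single coated face in each joint, borrowing the poplar dose of about 134 g/m² of 50% solution as a starting point. Four sheets go coated side up, beneath a bare fifth sheet. A second set should carry that dose on both mating faces. Since she favours coating both, a third should carry 67 g/m² on each. It is unknown whether placement or total acid causes the failure, and this split dose helps separate them.

All sets need identical drying and pressing, followed by comparison of delamination and dry shear. Unless two coated faces do equally well, she should judge birch on the one-face panels.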